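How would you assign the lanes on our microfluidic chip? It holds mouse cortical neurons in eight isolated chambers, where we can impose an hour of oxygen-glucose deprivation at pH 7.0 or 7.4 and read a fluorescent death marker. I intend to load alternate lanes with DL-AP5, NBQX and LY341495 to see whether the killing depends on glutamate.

Reserve half for an ASIC1a control, because failed rescue alone cannot exclude glutamate. Glutamate directly enlarges this acid-gated channel's currents, as does DL-AP5's L-isomer in transfected cells. Even made with D-AP5, your cocktail worsens ASIC1a-dependent death in deprived mouse cortical cultures at pH 7.0.

Switch to 50 µM pure D-AP5, use the other blockers at 10 µM each, and match pH within 0.02 units after mixing. At each pH, load four lanes: vehicle, cocktail, the ASIC1a inhibitor PcTX-1 at 100 ng/ml, and cocktail with PcTX-1.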